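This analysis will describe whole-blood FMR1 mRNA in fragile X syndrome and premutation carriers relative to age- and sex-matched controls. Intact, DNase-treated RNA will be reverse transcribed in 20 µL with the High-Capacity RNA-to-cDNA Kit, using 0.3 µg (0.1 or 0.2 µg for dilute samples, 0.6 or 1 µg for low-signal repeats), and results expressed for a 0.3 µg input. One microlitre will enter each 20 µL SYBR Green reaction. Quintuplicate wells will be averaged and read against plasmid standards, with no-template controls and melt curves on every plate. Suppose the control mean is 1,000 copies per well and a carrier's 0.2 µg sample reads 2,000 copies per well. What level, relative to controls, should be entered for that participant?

Follow an FMR1 transcript from this participant through the assay. It enters the 20 µL reverse transcription intact, is copied into stable cDNA, and then has a one-in-twenty chance of being transferred to a given well. Each well therefore receives the equivalent of 10 ng of RNA, compared with 15 ng for a standard 0.3 µg sample. Scaling between them is valid provided that the transcript has about the same chance of being copied at either input.

That chance could change if the enzyme or primers became limiting. However, 0.2 and 0.3 µg are close together and well below the kit's 2 µg capacity, so the transcript meets much the same conditions in both. To cancel the correction, copying would have to be 50% more efficient at 0.2 µg, which is implausible. Any departure from proportionality would be more relevant to your 1 µg repeats than to this sample.

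The cDNA also carries reverse transcription reagents into the PCR, where they could inhibit amplification relative to clean plasmid. But they make up only 5% of the reaction, and the fraction is the same for carriers and controls. Any modest shared effect largely cancels in the ratio, as does the difference between plasmid and cDNA templates.

Taking the control mean as 1,000 copies on the stated 0.3 µg basis, multiply the carrier's raw 2,000 copies by 0.3/0.2 to obtain 3,000 copies per well. Enter 3.0 times the control level, or 300% of control, and record that the measured input was 0.2 µg. That elevation is biologically reasonable for a premutation carrier.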